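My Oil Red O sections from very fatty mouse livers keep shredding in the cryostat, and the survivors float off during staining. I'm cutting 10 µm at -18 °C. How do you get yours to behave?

Your block is most likely too warm, because fat is still soft at -18 °C. Start at -25 °C and move towards -30 °C if it smears, giving the block 20 to 30 minutes to equilibrate. Use a fresh, cold blade and a clean anti-roll plate, and cut slowly at 10 to 12 µm. Fine cracks parallel to the blade mean you've gone too cold.

For the floating, collect onto room temperature charged slides, such as Superfrost Plus, and air dry for 30 to 60 minutes. Fix in 10% neutral buffered formalin for 10 minutes, rinse, dip briefly in 60% isopropanol and stain for 10 to 15 minutes in freshly filtered Oil Red O. Differentiate briefly, wash by dipping in jars of water and use an aqueous mountant. Don't press the coverslip, as that displaces droplets.

Try a few spare sections first and watch where they lift. If it happens in isopropanol, switch to the propylene glycol method. If they lift in water, dry longer or use gelatin-coated slides.

Should shredding persist, fix your next liver pieces overnight in 4% paraformaldehyde and infiltrate with 30% sucrose at 4 °C before freezing in OCT. Very fatty liver may never sink, so just give it 24 to 48 hours.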